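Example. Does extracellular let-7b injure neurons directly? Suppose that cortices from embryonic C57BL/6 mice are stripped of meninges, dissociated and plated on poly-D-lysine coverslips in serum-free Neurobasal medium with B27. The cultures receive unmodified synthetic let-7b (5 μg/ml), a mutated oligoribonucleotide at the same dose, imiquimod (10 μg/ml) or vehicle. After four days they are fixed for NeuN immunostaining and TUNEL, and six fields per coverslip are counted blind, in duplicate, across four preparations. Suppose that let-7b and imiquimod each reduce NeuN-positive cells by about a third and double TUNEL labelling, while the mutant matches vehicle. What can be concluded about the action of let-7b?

Fewer NeuN-positive cells could reflect loss of the antigen from stressed neurons, but the accompanying rise in TUNEL points to real death. The question is what delivers the injury.

Microglia respond to GU-rich RNA and to imiquimod through TLR7, so contaminating cells could kill neurons secondarily, and the mutant would not reveal this. However, embryonic cortex contains few microglia, stripping the meninges removes a major source of macrophages, and serum-free Neurobasal with B27 discourages glial expansion. A rough expectation is 1% microglia or less, whereas substantial killing in co-culture generally involves several percent or more. Such sparse cells might amplify the injury, but are unlikely to account for losing a third of the neurons.

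The materials could also have side effects. Poly-D-lysine binds RNA, which might reduce the available dose or disturb attachment, and synthetic RNA can carry residual salts. The mutant shares the charge and chemistry yet is harmless, making these poor explanations. Imiquimod has actions beyond TLR7, including on mitochondria, so its similar toxicity does not establish a shared receptor.

Extracellular let-7b, at roughly 0.7 μM, therefore causes sequence-dependent neuronal death in these cultures, most likely by acting on the neurons themselves. Iba1 staining would document the purity on which that inference rests. Assigning the effect to TLR7 would require receptor-deficient neurons, and toxicity at endogenous concentrations remains a separate question.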